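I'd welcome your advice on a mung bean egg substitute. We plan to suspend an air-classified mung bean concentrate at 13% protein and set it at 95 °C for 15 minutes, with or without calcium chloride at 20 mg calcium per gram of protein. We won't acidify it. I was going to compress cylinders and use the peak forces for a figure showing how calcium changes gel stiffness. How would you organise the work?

You are adding calcium chloride to an unacidified, air-classified pulse concentrate and then heating it. With pea, lentil and faba bean concentrates at 15% protein, that combination lowers compression hardness and leaves the small-strain modulus, G′, with no clear change. Peak forces there suggest a stiffness loss that the modulus doesn't bear out. It isn't established that this carries over to mung bean at 13%, so check it in your own material.

1. Take replicate portions from one suspension, add calcium to half, and heat them all the same way.
2. Determine G′ in the linear strain range at a fixed frequency, say 1 rad/s.
3. Compress companion cylinders as you intended.
4. Photograph cut sections, looking for voids, which concentrate stress under heavy compression.

Should hardness decline while G′ is steady or higher, your peak forces aren't tracking small-strain stiffness. Should both decline, you can call the gel softer and less stiff. In either case, build the stiffness figure from G′ and give hardness its own panel beside the photographs.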